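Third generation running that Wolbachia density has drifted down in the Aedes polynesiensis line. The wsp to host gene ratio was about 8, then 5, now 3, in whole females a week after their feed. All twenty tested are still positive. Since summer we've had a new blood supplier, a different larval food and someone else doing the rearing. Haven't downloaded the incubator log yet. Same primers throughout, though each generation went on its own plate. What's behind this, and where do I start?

My best bet is a real decline from warmer or altered larval rearing, but separate plates could produce a shift this size. Start by rerunning saved DNA from all three generations on one plate, with standard curves for both targets, and download the incubator log today. If the gap disappears, it was the assay, and a shared calibrator on every plate will fix it.

If it holds, I'd consider these causes in order:

- Heat is likeliest, given the summer timing. Sustained temperatures above about 30 °C can lower density, so measure the tray water and aim for 26 to 27 °C.
- Food or crowding may have changed with the new rearer. Watch a rearing cycle, and return to weighed rations of the old food with about 200 larvae per litre.
- The blood could contain antibiotics, especially tetracyclines. Ask the supplier, and switch to untreated donors if there's doubt.

Check whether females now lay before sampling, too, since ovaries carry much of the Wolbachia. Unfed females of a fixed age give a steadier comparison.

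If nothing stands out, split one egg batch between old and new larval conditions, then compare blood sources through the offspring. With all twenty positive, recovery over a few generations is likely. Keep your oldest viable egg papers as a fallback, hatching them before they expire.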